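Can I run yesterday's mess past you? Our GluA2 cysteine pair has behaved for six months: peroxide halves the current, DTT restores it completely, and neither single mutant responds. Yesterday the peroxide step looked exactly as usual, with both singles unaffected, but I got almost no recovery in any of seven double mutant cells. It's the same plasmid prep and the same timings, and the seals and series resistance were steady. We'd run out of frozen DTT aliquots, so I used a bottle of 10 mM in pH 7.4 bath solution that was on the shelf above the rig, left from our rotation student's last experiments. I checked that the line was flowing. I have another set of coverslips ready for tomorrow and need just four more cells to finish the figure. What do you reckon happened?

The DTT had almost certainly gone off. At pH 7.4 and room temperature it oxidizes in air over hours to days, and your normal peroxide response and clean singles suggest the construct is fine.

Tomorrow, make 1 M stock from powder in water, dilute to 10 mM just before recording, and freeze the rest in single-use aliquots. Flush the line thoroughly and replace the working solution every few hours. Full recovery in the first cell settles it, and you can carry on for your four. If it fails, try another lot of powder or 1 to 5 mM TCEP with the pH readjusted.

Leave yesterday's seven cells out of the recovery analysis, note why, and discard that bottle.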